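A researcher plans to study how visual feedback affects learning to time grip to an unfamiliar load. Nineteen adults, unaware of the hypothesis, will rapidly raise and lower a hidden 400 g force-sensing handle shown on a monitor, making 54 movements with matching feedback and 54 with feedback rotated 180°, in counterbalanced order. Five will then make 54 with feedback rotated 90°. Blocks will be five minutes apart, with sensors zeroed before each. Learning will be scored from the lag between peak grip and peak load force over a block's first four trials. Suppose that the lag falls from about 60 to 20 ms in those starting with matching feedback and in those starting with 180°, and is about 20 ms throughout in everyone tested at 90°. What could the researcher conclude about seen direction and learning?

The lag begins with a prediction of the handle's load. The arm accelerates the mass, the fingers time their grip to the expected force, and sensors record both peaks. Rotating the display changes the seen direction but leaves the mass, the real movement and the fingertip feedback unchanged. Sensor offsets would shift the heights of the peaks without shifting their timing, so drift cannot plausibly explain a 40 ms change.

What passes from one block to the next is the participant's knowledge of the load, which neither zeroing nor a five-minute rest removes. This could contaminate the comparison of matching and 180° feedback if both orders were pooled. However, the stated fall from 60 to 20 ms comes from each group's first block, when the handle was new to everyone. Carry-over cannot explain that result, and later reuse of five participants cannot alter it.

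The 90° result has a different history. All five participants arrive after 108 movements with the same 400 g handle, whereas the improvement takes only about four trials. Retention would need to account for the full 40 ms, and that is entirely plausible after so much practice and so short a break. A flat 20 ms is therefore expected whether a 90° rotation would allow, slow or prevent learning in a newcomer. The learning took place before this measurement began.

The researcher can conclude that grip timing is learned about equally well with matching and reversed feedback, so seen direction need not match actual direction. The 90° block shows only that timing already learned survives that rotation. It does not establish that learning is independent of seen direction, particularly since reversal preserves the vertical axis of motion while 90° does not. Testing that requires new participants who meet the handle first under 90° feedback.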